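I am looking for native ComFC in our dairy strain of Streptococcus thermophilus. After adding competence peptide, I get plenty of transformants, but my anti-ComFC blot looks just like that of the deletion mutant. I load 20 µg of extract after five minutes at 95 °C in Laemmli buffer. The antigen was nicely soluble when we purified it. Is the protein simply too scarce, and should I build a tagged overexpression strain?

Try leaving out the heat before you clone anything. Boiling can erase a ComFC signal however soluble the antigen was, although this is not established for every homologue. Sonicate induced wild-type and deletion cells on ice with protease inhibitors, then add reducing Laemmli buffer. Rest half of each at room temperature for 10–15 minutes, heat the remainder as before, and promptly run equal amounts side by side. Even a faint band unique to unheated wild type makes your earlier result a false negative. In that case, work unheated from now on.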